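A step that we run for one purpose can also change our molecules in ways we never ordered. Plant biochemists extract leaves to measure phenylalanine. Unless the extract is kept alkaline, mild acidity turns a precursor, arogenate, into more phenylalanine, so plants rich in the precursor read too high.

Or take a PCR that copies a long and a short version of one message. Late in the reaction, long strands pair with short ones, and the looped hybrids can run as extra bands that pass for new transcripts. In both cases, the procedure made part of what was measured.

Now tell me whether this plan is ready to run.

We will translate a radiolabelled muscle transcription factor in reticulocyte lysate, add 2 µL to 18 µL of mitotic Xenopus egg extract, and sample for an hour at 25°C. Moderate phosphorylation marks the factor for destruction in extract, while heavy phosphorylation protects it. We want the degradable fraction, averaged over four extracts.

Notice that the substrate is made in an active mixture, trusted to do just one thing. Such mixtures work on any susceptible group they meet. Here the lysate corresponds to the leaf extraction or the PCR, and its kinases can phosphorylate the protein during translation. Given that head start, more molecules reach the protected form before the extract destroys them. You would see a lingering slow band and underestimate the degradable fraction.

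So the plan needs another arm. Unlike the leaf chemist, we undo the change afterwards. Split the translation, and treat one portion with alkaline phosphatase on agarose beads for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Pass both portions through desalting spin columns, which remove the beads, and compare them in the same extract. If the treated protein disappears more completely, keep the treatment. If they behave alike, drop it.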